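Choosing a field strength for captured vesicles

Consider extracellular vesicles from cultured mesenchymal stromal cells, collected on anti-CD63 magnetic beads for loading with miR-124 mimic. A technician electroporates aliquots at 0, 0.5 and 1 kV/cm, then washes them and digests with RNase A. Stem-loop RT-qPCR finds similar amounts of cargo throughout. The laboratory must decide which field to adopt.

A field cannot be chosen until adsorption is controlled. Enough mimic can persist on the bead surface to make different loading levels look alike, and more aggressive digestion offers little relief.

Occupy that surface first by treating the captured vesicles with poly(A) carrier RNA (about 25 µg/mL, 5 minutes). Add the mimic afterwards, and extend the series to 3 kV/cm, where loading can exceed that at the customary 1 kV/cm. As these conditions are not widely validated, look for a reduced zero-field baseline and a signal that climbs with field strength.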